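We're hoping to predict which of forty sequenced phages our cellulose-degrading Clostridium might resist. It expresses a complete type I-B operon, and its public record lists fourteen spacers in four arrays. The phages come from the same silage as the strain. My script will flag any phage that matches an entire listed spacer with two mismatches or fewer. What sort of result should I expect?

An end-to-end match assumes that every base of the query came from the invader, and your queries were delimited automatically in arrays with only four or five repeats. With so little to go on, a program can mistake part of the recurring sequence for the unique insert. Mutated first and last repeats are probably responsible, and how often it happens isn't known.

If your record is right, the script will flag whichever phages carry close matches, though I can't predict how many. If each spacer includes, say, eight bases of repeat, expect an empty or nearly empty table. Those bases alone bring around six mismatches, three times your allowance, and you would score the strain as unprotected against phages that it may well recognize.

Look at the fourteen spacers together before running anything. Sort them by repeat family, put them in the same orientation, and line them up at the start and then at the finish. Independently acquired spacers should differ at both ends. A shared terminal stretch of several bases should be moved into the neighbouring repeat, with the cut placed where the columns become mixed. Make sure that repeats with spacers on both sides still agree after the move, and feed the corrected spacers to your script.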